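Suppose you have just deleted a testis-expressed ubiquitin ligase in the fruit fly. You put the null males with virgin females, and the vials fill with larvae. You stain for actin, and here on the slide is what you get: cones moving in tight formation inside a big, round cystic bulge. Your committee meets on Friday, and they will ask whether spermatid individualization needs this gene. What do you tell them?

Tell them it remains open. Cones can travel without enclosing anything, and good cysts keep a male fertile even when about half fail completely. We have too little evidence to say how often that happens. To find out here, examine mature cysts from several mutant and control males by electron microscopy. Ask whether each spermatid has its own membrane. Then ask, separately, whether its cytoplasm is gone, because a wrapped cell can still retain plenty. Say "normal" only when both answers match controls within a margin you set beforehand.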